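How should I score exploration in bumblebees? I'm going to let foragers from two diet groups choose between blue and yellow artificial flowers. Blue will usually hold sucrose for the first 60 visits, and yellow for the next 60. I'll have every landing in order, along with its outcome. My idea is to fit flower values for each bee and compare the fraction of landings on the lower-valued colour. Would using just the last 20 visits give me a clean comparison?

Trimming won't settle it. Once yellow's fitted value overtakes blue's, a bee landing on blue from habit scores exactly like one investigating it. Slowly fading habits can last dozens of choices, so check for this in your bees.

Compare diets over the settled visits before the switch as well as your final window. If the gap is about equal, report that this favours general randomness. If it appears only afterwards, as strings of blue landings, consider both habit and slow relearning.

I'd then try a choice trace first, though it and the two-window check still await validation. Each colour's trace starts at zero and moves a fitted fraction η towards 1 when chosen, or towards 0 otherwise. Use P(blue) = logistic(β × value difference + κ × trace difference), subtracting yellow from blue. Let diet affect κ, β or learning rate in competing models.

Finally, analyse artificial bees whose groups differ only in habit, only in randomness or only in learning rate. Unless you identify which is which, write "lower-value choice rate" and discuss those alternatives alongside exploration.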